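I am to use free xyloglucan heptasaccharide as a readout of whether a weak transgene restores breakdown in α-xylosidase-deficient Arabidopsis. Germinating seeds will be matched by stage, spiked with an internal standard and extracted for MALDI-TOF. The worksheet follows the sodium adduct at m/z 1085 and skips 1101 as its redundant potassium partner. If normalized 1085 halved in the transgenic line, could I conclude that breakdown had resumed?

Uneven spotting is the first objection I would expect, but the internal standard takes care of that. What bothers me is declaring a signal redundant purely because of where it falls. One coordinate can house several species, and the unexpected ones vanish under the expected name. People sequencing RNA from LCMV-infected tissue meet this when other viral fragments share the length of antiviral small RNAs and get tallied with them.

My equivalent of that length window is 1101. Potassium puts the sugar 15.974 Da above its sodium adduct, and oxidation puts it 15.995 Da above, too close for our instrument. Substantial oxidation is a known feature of these mutant seeds, though its cause is unknown. A fall at 1085 could thus reflect more oxidation, and I would announce rescue while the sugar sat in the peak I had skipped.

I cannot write off 1101 as potassium. I will run both lines by high-resolution negative-mode LC-MS/MS and integrate 1061.341 and 1077.336 individually. If the heavier ion is oxidized at its reducing end, it should lose 136 Da in place of 120. A decline in both forms would support rescue. If they move oppositely, I will need standards before totalling them, because the oxidized form may ionize better.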